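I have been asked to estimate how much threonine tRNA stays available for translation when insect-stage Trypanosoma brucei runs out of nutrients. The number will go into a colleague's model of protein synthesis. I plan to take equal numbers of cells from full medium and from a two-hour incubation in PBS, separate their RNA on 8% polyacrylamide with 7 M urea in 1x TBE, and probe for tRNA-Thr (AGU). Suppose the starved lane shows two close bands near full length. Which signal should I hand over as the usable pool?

A doublet like this arises when starving cells trim the 3′ CCA tail from their tRNA. The trimmed molecule cannot accept an amino acid, so it does not belong in the usable pool. My instinct would be to discard the lower band as the shortened one, but on this gel tailless tRNA-Thr runs above intact tRNA-Thr, despite being three nucleotides shorter. I would be handing over the very fraction that cannot be charged.

If, as seems likely, losing the tail is itself what slows the molecule, length is a poor guide to this pair. I will try letting the ends identify the bands.

First, I will deacylate fed and starved RNA with mild alkali. This frees the 3′ ends, and an extra band that survives the treatment is not charged tRNA.

Second, I will split each sample and ligate one portion to an adapter, using a splint that requires the complete CCA end. I will run the ligated and unligated portions together and probe the tRNA body. The band that shifts carries the tail, and this is the result on which the whole estimate rests. If neither band shifts clearly, I will check ligation efficiency and sequence the excised bands.

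Third, I will use leader and trailer probes to exclude a precursor.

Fourth, I will measure both bands in the unligated lanes and calculate trimmed/(trimmed + intact), leaving out any tRNA halves. One minus that value is the share with a complete end. For the relative pool size, I will compare the intact signal per cell between starved and fed samples, allowing for RNA recovery and loading.

This gives an upper limit on what translation can use, since a complete end does not guarantee charging. Unless the ligation contradicts it, I will give my colleague the lower band as the available pool.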